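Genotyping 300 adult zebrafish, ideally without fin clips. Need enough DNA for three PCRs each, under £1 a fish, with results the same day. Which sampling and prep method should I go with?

Use skin swabs with a HotSHOT alkaline prep. This gives plenty of DNA for three PCRs and should cost roughly 30 to 60p a fish before PCR.

- Hold the fish in a wet net on a wet sponge, with its head covered. Stroke a sterile, fine-tipped flocked or rayon swab from behind the gill cover to the tail five to ten times. Anaesthetic is usually unnecessary, but check local approval.
- Twirl the tip in 100 µL of 50 mM NaOH for 15 seconds, squeeze it against the well and discard it.
- Seal the plate, heat at 95 °C for 15 minutes, cool, and add 10 µL of 1 M Tris-HCl, pH 8.
- Use 2 µL per 20 µL PCR for 35 cycles, ideally with amplicons under 500 bp.

Try a dozen known genotypes first, with a tank water blank. Mucus transfers between fish, so rinse the net and gloves each time. Dilute failures fivefold, then reswab or fin clip any that remain. For longer amplicons, swab lysis followed by isopropanol precipitation gives cleaner DNA.

Two people can swab 300 fish in a morning, but 900 reactions fill ten 96-well plates, so book cyclers or use 384-well plates. Label individual holding tanks to match your plate map beforehand, or run 96 fish a day if space is tight.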